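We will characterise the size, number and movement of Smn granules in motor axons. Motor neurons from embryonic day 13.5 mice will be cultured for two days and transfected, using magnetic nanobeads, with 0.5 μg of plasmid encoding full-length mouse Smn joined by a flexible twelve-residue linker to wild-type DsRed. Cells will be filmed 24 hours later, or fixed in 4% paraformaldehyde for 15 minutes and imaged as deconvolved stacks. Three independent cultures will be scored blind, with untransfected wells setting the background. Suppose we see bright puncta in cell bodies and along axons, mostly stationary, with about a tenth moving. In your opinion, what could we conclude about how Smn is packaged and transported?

Fluorescent tagging assumes that the tag adds no interactions of its own, which is reasonable for monomeric fluorescent proteins. Wild-type DsRed, however, is an obligate tetramer that tends to aggregate, and Smn itself oligomerises. Joining them lets each tetramer bridge several Smn complexes, building clusters that overexpression will enlarge. A flexible linker eases steric interference at the tagged end but cannot prevent this cross-linking.

Even modest clustering would alter size, number and mobility, and here it could easily dominate. Bright, mostly stationary puncta are just what aggregates would produce. Real Smn granules also pause, but the moving tenth could include aggregates carried by motors or within autophagic vesicles. DsRed also matures slowly, so at 24 hours you would preferentially see older protein. Untransfected wells reveal neither problem.

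I think you could conclude little about normal Smn packaging or transport, because many of these puncta are likely to be tag-driven assemblies. Repeat with a monomeric tag such as mEGFP at low expression, ideally testing both ends, alongside a tag-only control. Compare punctum size and density with endogenous Smn immunostaining in untransfected neurons, and check for Gemin2 colocalisation. Measure transport once the fusion reproduces that native pattern.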